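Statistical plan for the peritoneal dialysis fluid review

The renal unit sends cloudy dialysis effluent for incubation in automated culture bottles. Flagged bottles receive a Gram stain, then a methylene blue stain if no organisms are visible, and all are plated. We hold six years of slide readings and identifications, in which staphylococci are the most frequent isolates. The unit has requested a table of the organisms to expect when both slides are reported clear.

The table will be built from group-specific miss rates. Overall frequencies would serve only if all organisms were equally likely to escape microscopy. A group that is one tenth as common but missed twenty times as often will contribute twice as many unseen isolates.

After excluding control bottles, we will use the readings first entered at the bench to classify isolates as Gram-detected (G), detected only by methylene blue (W) or undetected (M). Candida albicans will be analysed separately from other yeasts. For each group, we will estimate first-stain failure as (W+M)/(G+W+M), second-stain rescue as W/(W+M), and failure of both as M/(G+W+M). The requested table will show each group's share of undetected isolates with a 95% confidence interval. Bottles without growth will be reported alongside it and included when totals are reconciled.

Yeasts are of particular interest because they can make up around half of the growth from blood cultures negative by Gram and Wayson. We cannot assume that proportion for effluent or methylene blue, and will add further years if our ranking is inconclusive.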